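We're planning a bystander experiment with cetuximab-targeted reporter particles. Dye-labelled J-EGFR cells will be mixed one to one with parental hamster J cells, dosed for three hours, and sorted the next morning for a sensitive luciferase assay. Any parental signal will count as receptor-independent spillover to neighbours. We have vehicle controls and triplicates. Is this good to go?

Best answer: Your interpretation needs one population to be incapable of the activity you're measuring. Hosts come with working equipment, though, and its output gets attributed to the process under study. Biochemists can likewise credit an added enzyme with phosphate that their protein had already acquired in bacteria, probably from bacterial enzymes.

Your bystanders may be direct targets. Despite cetuximab's failure to recognize mouse EGFR, it can block low-level delivery to J cells, probably at the hamster receptor. A sensitive assay could report that entry as spillover.

First test each line alone, with and without about 80 µg/mL free cetuximab, added an hour early and never washed out during exposure. Separate cultures matter because blocking a mixture also shuts off delivery to the neighbours. Use each line's blocked wells as its background, and don't count any blockable signal in J cells alone as receptor-independent spillover.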